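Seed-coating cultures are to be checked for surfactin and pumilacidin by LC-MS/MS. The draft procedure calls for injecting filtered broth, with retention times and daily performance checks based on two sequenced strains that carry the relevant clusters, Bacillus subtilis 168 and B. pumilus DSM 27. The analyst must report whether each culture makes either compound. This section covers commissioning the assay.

1. Obtain a chemically authenticated producer for each analyte before setting any retention window. Strain 168 shows no surfactin because its Sfp cannot activate the synthetases. DSM 27 shows no pumilacidin by MALDI-TOF. Its cluster might be switched off, or it might yield too little to register. A different detector cannot be assumed to supply the missing peak, and tuning on these strains risks selecting an unrelated ion or rejecting a good column.

2. Grow producers, reference strains and test cultures in parallel at 30°C in Landy or tryptic soy medium. Sample at 24 and 72 hours so that a negative does not rest on one harvest.

3. Keep cells as well as broth from each flask. Surfactin appears in both, whereas pumilacidin is found mostly in surface extracts, so filtering discards its best source.

4. Recover surface material by vortexing a loop of cells for 15 minutes in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid. Pellet the cells and retain the liquid.

5. Check both fractions by MALDI-TOF, using cyano-hydroxycinnamic acid and positive reflector mode across m/z 400–3500. This establishes what they contain independently of the new assay. Do not count bacillibactin at m/z 883.4, 905.4 and 921.4, which commonly appears in broth even without lipopeptides.

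6. Develop the LC method on diluted producer extracts, then inject both fractions of every sample. Require matching fragments, because these closely related compounds cannot safely be named from mass and species alone.

7. Report a compound as undetected under the stated conditions only when its producer is positive in the same run. For a negative reference strain, confirm the species by protein fingerprint, since a missing lipopeptide does not imply a mix-up.

8. Amend the draft to include surface extracts, and replace 168 and DSM 27 with the authenticated producers in the daily checks.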